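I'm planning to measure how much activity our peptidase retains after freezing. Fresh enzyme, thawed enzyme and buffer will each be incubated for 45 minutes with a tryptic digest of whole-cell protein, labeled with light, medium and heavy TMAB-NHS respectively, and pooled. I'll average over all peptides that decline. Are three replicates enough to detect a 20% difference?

Drift between injections needn't concern you, since the pooled channels run together.

I'd look instead at how each condition is tied to one reagent preparation. Reagents can modify unintended sites, and repetition only reproduces that bias. Maleimide dye left with a protein whose cysteine is blocked, for instance, labels amines and yields a convincing but wrong probe. If your medium tag diverts extra peptide, that loss will count as digestion and flatter the thawed enzyme.

No number of replicates fixes this. TMAB-NHS impurities can iodinate Tyr and His (+125.897 or +251.793 Da) and cyanylate Cys (+24.995 Da). Search for those products, and drop every peptide containing these residues, even if you see only its unmodified form. Then run three pilot replicates, rotating the tags among conditions, and use the scatter of the retained peptides' average to set the final number.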